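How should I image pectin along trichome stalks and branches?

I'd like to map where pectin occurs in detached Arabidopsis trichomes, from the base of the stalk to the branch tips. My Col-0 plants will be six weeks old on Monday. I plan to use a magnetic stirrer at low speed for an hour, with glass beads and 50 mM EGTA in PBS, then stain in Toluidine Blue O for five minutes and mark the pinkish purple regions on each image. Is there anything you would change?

Yes, leave them in the dye for about an hour. After a stirred release, five minutes leaves most trichomes glassy or only lightly colored, so your map would have blanks where there is pectin. It's tempting to blame extraction by EGTA, but the pinkish purple does come up with time. Vortexed trichomes mostly get there in five minutes.

Stain another aliquot with Ruthenium Red as well. Expect uniform red, which shows pectin is present but won't necessarily reveal partial depletion.

The difference in speed hasn't been put into numbers, and it's easy to try on Monday's batch. Set half aside, vortex the rest with beads for 3 × 30 seconds, and give aliquots of each 5 and 60 minutes in Toluidine Blue O. Should both color quickly, you can keep your original timing. Should neither color in an hour, test the dye and consult the Ruthenium Red slide before deciding that pectin is missing. If the stirred half needs the full hour, as I'd expect, draw your maps from the 60-minute images.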